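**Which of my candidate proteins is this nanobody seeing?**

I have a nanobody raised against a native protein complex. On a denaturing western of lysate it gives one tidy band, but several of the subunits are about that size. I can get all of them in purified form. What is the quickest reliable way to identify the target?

**Best answer:** Give natural partners shared lanes on your very first gel, beside the same amounts of each subunit alone. One tidy band needn't mean one polypeptide carries the epitope, because comigrating partners can apparently reassemble during blotting. Testing only individuals could leave you with nothing but blanks.

If just a combination lights up, follow with an ELISA of complex versus components, plus an overlay: soak single-subunit strips in partner or buffer, wash, and probe. Only partner-treated strips should react. The precedent is a single H2A–H2B nanobody, so how often this happens is unknown.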